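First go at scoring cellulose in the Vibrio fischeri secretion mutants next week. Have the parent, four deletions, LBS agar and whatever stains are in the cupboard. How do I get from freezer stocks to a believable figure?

Use Congo red, with all five strains on every plate.

- Pour LBS with 40 µg/mL Congo red and 15 µg/mL Coomassie blue, added after autoclaving.
- Streak stocks on plain LBS, then grow three colonies per strain overnight at 28°C.
- Adjust to OD600 0.2, spot 10 µL and incubate at 24°C for 24 to 48 hours.
- Plate dilutions with and without dye, since Congo red may inhibit secretion mutants and mimic cellulose loss. If counts drop on dye, score with calcofluor instead, checking growth there too.
- Photograph with fixed settings. Lifting spots onto white paper removes the red agar background.
- Repeat on three days, measure redness in Fiji, and show one plate beside each day's values relative to the parent.

Borrow a bcsA mutant if possible, to show the colour reflects cellulose. Otherwise, check that calcofluor staining disappears after cellulase treatment. Score colour, since wrinkling mainly reflects Syp polysaccharide.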